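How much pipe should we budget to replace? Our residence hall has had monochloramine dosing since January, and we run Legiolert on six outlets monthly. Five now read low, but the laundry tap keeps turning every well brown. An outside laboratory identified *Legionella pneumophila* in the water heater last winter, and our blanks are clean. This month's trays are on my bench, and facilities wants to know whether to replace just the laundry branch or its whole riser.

Find out what grew before pricing either job. Other bacteria can colonize one tap and saturate its trays month after month. Neither clean blanks nor the heater result excludes that.

Keep the trays, and have a BSL-2 laboratory test randomly chosen large and small positive wells from each by *L. pneumophila* PCR. Ten confirmations out of ten establish at least 74% true positives with 95% confidence. If any fail, test the rest and recalculate from confirmed wells, or call the tray unquantifiable. Base the replacement on confirmed concentrations, treating older readings as presumptive.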